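An analytical chemist would assume that freezing an extract holds it steady. However, the metabolite NAD+ can increase in frozen water extracts of dried blood, probably because enzymes survive and produce it from related molecules.

Particles made from peptide and messenger RNA can also alter in storage, becoming gentler to cultured cells after refrigerated weeks. Loose peptide probably does the damage, and possibly joins the particles or adheres to the tube. Both preparations seem to keep evolving after they are put away.

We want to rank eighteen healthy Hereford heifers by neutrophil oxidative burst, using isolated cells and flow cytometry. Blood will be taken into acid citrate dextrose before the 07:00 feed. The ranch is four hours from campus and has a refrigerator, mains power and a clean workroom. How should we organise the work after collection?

This blood, too, could spend hours with its components still active.

- The stored extract or particle mixture corresponds to whole blood.
- The probable enzyme action or redistribution corresponds to apoptosis.
- The altered NAD+ or toxicity corresponds to lost viability and weaker burst.

The mechanisms differ, and here ageing brings no benefit. Our ranking could partly reflect whose cells endure storage.

Bovine neutrophils do not last a working day in refrigerated acid citrate dextrose or EDTA. Viability falls from around 90% in the first three hours to around 80% at six, when burst is reduced too. Three hours is the supported limit for starting isolation, and the drive alone exceeds it. Bring a centrifuge and portable cytometer to the workroom, isolate within three hours of the first bleed, and assay promptly, checking viability with annexin V and propidium iodide.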